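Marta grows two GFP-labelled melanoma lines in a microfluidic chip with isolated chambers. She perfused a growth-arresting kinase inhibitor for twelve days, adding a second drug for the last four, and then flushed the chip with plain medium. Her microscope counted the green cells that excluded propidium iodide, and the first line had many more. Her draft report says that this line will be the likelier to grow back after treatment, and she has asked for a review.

Counting intact, fluorescent cells is the usual endpoint, but it shows only that membranes and GFP have lasted. An arrested cell can keep both and never divide again, while a nearly empty chamber can refill from a few competent cells. Marta's ranking could therefore be backwards, and better imaging on flushing day would not settle it.

She should keep drug-free medium flowing and inspect the chambers weekly until a preset deadline, such as day 28. For each line and schedule, including inhibitor-only controls, she should divide the number of chambers with expanding populations by the number treated and attach a binomial interval. Chambers must not exchange cells, and the run should be repeated on separate chips.

She should also record absolute cell counts, confirm that the controls regrow, and check that recovered cells keep multiplying after transfer. Negative chambers should be kept longer and reported as showing no regrowth by a stated day. Staining and recovery may agree for these drugs, but her conclusion has to rest on the fractions that regrow.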